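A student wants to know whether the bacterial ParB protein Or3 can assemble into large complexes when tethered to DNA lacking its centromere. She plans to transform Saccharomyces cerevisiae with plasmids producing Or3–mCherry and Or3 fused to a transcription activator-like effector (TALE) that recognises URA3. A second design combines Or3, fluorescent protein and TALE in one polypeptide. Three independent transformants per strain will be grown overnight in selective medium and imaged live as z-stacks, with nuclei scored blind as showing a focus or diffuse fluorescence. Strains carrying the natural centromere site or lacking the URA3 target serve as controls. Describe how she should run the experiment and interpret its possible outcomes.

ParB normally loads at its centromere and accumulates on nearby DNA, gathering enough molecules to form a focus. A TALE delivers Or3 without that site, and one tethered fluorescent molecule is too faint to stand out, so a focus requires further recruitment.

She should image each design in URA3, target-free and centromere strains with identical settings, scoring perhaps 100 nuclei per transformant and comparing the three percentages per strain.

Could cleavage release enough fluorescent protein to hide foci? The same proteins would be cleaved equally in the centromere strain, so clear foci there show that enough fluorescent Or3 survives to reveal assembly.

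Foci with URA3, but not without it, mean that tethering can nucleate assembly. Foci without either target suggest aggregation or off-target binding. Diffuse signal everywhere, including the centromere strain, is uninformative. Foci only with the centromere, in both designs, indicate that tethering is insufficient, provided the fusions occupy URA3, which ChIP can confirm. That outcome would support a role for the centromere in activating Or3.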